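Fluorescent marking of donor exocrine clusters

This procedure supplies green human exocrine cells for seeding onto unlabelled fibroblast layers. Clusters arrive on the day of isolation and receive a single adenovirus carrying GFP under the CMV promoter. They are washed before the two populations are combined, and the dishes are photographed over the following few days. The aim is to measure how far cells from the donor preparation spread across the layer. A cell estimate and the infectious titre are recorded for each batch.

Warm infection causes trouble when a label depends on an acinar promoter, as with Amylase-Cre. That promoter fades at 37°C as the cells become duct-like, which is the reason for delivering such vectors overnight at 4°C. Here GFP is driven by CMV, which remains active as acinar identity is lost. There is no amylase-dependent step to protect, so use ordinary warm transduction.

1. Rinse the clusters twice with PBS, letting them sink for five minutes each time. This removes debris and released enzymes with little mechanical damage.
2. Suspend them in warm, serum-free medium with antibiotics. Keep the volume modest so that virus and cells meet readily.
3. Set aside a portion without virus. Exocrine tissue is autofluorescent, and this sample defines the background.
4. Add virus at the multiplicity established for the lot. Calculate the volume as multiplicity × cell number ÷ infectious titre. For a new lot, try several doses and choose the lowest that marks enough cells, since excess vector can harm them.
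5. Incubate at 37°C for about three hours, rocking occasionally to distribute the virus. Then add fetal bovine serum to 5% to support the cells, and leave them overnight in a non-adherent dish.
6. Wash thoroughly next morning. Virus carried over could label the fibroblasts, which would then be mistaken for spreading donor cells.
7. Seed the clusters onto the fibroblasts in serum-containing medium and return them to 37°C. Replace the medium every second day to maintain nutrients.
8. Check fluorescence about two days after infection, when GFP has had time to accumulate. Expect the outside of large clusters to be brighter, because virus reaches those cells most easily.
9. Photograph at fixed intervals and measure distances from the cluster edge, so that dishes can be compared. Report green cells as donor-derived, since CMV does not distinguish acinar from ductal origin.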